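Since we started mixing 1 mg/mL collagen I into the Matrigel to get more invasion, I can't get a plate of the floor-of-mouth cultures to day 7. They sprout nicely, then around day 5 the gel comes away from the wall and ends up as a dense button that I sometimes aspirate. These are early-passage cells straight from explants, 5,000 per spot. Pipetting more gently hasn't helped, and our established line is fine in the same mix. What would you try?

Most likely, fibroblasts from the explants are contracting the collagen, which would explain why your established line is fine. Even a little collagen can do this, so I'd use 4 mg/mL Matrigel alone and drive invasion with the medium. Mix complete Endothelial Cell Growth Medium 2 with fibroblast-conditioned medium 1:1, collecting the latter from 80 to 90% confluent cancer-associated fibroblasts in DMEM/F12 with 10% serum and filtering it. This may not suit every isolate, so check that untreated wells invade and last to day 7.

If you need collagen:

- Trypsinise for one to two minutes, discard the fibroblasts that lift first, then harvest the epithelial islands. Pan-cytokeratin and vimentin staining will show how mixed the culture is.
- Coat wells with poly-D-lysine, optionally followed by 0.1% glutaraldehyde and thorough washing, so that the gel grips.
- Compare 1,500, 2,500 and 5,000 cells per spot, since fewer cells pull less.

If depleted cultures still contract, the tumour cells are probably pulling too. Score invasion on day 4, as adding more collagen can worsen contraction. Use half-medium changes to avoid losing gels, and skip ROCK inhibitors as a fix, because they alter invasion.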